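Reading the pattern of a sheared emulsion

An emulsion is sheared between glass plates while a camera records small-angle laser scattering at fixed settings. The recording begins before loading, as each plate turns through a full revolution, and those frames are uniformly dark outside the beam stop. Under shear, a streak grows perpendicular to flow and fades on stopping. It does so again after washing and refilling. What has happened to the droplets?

The opening frames show that the empty plates produce no streak at any angle. Glass or optics can imitate aligned structure when a mark or dirt lies in the beam, but that would have shown as the plates turned. The streak also returns with fresh sample and follows shear, so the ordinary reading applies. Plot intensity against azimuth in a fixed ring outside the beam stop, keeping every sector. Because long objects scatter mainly across their length, the perpendicular peaks indicate micron-scale structures, such as stretched droplets, lying along the flow.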